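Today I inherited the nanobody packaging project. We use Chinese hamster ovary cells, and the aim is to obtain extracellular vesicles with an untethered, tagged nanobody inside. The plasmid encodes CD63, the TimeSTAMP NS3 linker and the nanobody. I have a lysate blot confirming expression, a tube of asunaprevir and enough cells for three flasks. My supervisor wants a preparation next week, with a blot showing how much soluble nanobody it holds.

I need to work out when the cut can happen. This linker seems to make no further progress in isolated vesicles, so the nanobody must already be free when purification ends. Protecting the fusion with drug would probably leave me with well-loaded vesicles whose cargo stays attached, however carefully I rinse and warm them.

My production flask therefore gets no asunaprevir at any stage. Cutting is apparently slow enough to let some nanobody ride in on CD63. Flask two gets 3 µM drug to mark the intact fusion, and flask three expresses nanobody without an anchor.

I will harvest around 48 hours and freeze the purified stock without a maturation step. After blotting lysates and matched particle counts, I will note free/(free + fusion) and judge success by free nanobody per particle. Protease treatment with and without detergent will show whether it is inside.

The supporting evidence covers a different cargo and cell type, so I will test one aliquot for change over 24 hours at 37 °C. A weak yield means a fresh batch, preferably with a C1A/S155D DnaB mini-intein.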